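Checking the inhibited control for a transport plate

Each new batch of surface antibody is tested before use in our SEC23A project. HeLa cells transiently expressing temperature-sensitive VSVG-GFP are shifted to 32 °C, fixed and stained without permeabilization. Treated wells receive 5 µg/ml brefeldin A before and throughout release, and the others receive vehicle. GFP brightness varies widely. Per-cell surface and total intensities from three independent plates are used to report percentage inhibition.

The treatment here is brefeldin A at a dose that essentially stops surface delivery in HeLa cells. Separate expression classes matter when capacity is only partly reduced, as after SEC23A knockdown, where SEC23B probably copes until cargo load is heavy. Brefeldin A blocks dim and bright cells alike, so the usual pooled comparison is appropriate.

1. Include all healthy, GFP-positive cells from unsaturated images. Retain those without surface staining, because that is how a blocked cell should look.
2. Subtract background from both channels and divide surface by total fluorescence. This accounts for how much reporter each cell made.
3. Take one median per condition on each plate, since there is no partial compensation for pooling to conceal.
4. Calculate inhibition as 100 × (1 − treated median / vehicle median). Report the mean and spread across plates, because plates are the independent units.
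5. Expect treated surface signal to lie near background. If it does not, check the drug, antibody specificity and membrane integrity, since leaky cells let antibody reach internal cargo.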